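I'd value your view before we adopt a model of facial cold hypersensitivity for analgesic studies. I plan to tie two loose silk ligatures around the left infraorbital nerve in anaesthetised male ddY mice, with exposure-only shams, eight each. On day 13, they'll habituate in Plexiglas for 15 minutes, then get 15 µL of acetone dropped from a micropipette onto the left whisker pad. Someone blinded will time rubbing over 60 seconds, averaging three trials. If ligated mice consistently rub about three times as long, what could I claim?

I first ask what the mouse feels when the drop lands. Acetone cools by evaporation, but it also touches the whiskers, smells and can irritate the nose or eye. Shams get all of that, so these only mislead me if ligation selectively amplifies them. Tactile hypersensitivity is plausible after this injury, but a 15 µL drop is a slight, brief touch, while its cooling is marked and lasts longer. I'd expect cooling to dominate, provided the tip never touches and the liquid avoids the eye. A drop of skin-temperature water would check that cheaply.

I also wonder about spontaneous face grooming, which ligation can increase. To explain a consistent tripling, those intermittent bouts would have to add twice the entire sham acetone response within each particular minute. Some contribution is possible, but I doubt it would explain rubbing that begins promptly after the drop. Incision soreness should have largely settled by day 13, and the shams share it anyway.

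I'd be comfortable claiming that loose infraorbital ligation produces acetone-evoked facial hypersensitivity, reasonably interpreted as cold hypersensitivity, on the injured side in male ddY mice at day 13, with about three times the sham rubbing duration. That is a sound basis for adopting the model. The ratio describes behaviour rather than a threefold change in pain or temperature threshold, and when testing analgesics I'd check that reduced rubbing isn't due to sedation.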